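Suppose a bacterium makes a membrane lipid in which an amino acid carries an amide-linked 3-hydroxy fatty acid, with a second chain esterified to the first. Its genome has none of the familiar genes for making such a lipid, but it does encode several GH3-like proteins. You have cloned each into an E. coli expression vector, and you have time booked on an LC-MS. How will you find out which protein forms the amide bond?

Most of you would induce the cultures and extract their lipids. However, an active enzyme of this kind can make nothing detectable in living E. coli. It needs free fatty acid, which may be too scarce there, although that explanation is unproven. Feeding may not help, since incoming fatty acids become acyl-CoA.

So begin with crude lysate. Add the amino acid, 5–10 mM ATP, 10 mM magnesium chloride and free fatty acid dispersed by sonication in Triton X-100. Incubate at pH 8 and 30°C for 30–60 minutes, extract the lipids, and look for a neutral mass equal to the two substrates minus 18.011.

Which fatty acid should you use? The mature lipid suggests the 3-hydroxy acid, yet that can give a far weaker signal than ordinary palmitate. Give every candidate both, in separate tubes. The evidence for this preference is narrow, and the pair will show you how your own protein behaves.

Believe a peak when it is absent from empty-vector lysate and drops sharply without ATP, magnesium or fatty acid.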